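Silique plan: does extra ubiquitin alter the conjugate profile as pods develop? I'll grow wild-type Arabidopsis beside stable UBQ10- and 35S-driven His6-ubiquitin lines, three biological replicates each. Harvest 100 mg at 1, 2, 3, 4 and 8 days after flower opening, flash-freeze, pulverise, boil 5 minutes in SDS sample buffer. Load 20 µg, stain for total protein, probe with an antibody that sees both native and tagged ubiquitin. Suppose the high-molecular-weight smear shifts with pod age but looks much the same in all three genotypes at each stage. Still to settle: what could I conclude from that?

Let's follow ubiquitin through a growing pod. It is made as a precursor, cut to monomers, attached to targets and recycled, while the targets and ligases change as the walls elongate and the seeds develop. Flash-freezing stops that cycle, and boiling the frozen powder promptly in SDS keeps it stopped, so we should see much the profile the pod had on the plant.

Could the genotypes match simply because the UBQ10 transgene supplies nothing in siliques? We would need a broadly active housekeeping promoter to be nearly silent at all five stages, which is unlikely in a stable expressing line. To explain the whole result, the 35S line would have to fail too. We also have a check within the experiment, because His6-ubiquitin runs slightly above the native monomer and our antibody sees both. On a gel that resolves them, we can read off roughly how much was added at each age.

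Next we should ask how much a smear can hide. It sums a great many proteins from both pod wall and seeds, so a severalfold change in one minor substrate would disappear in it. That limits the claim to the bulk profile, which is what we asked about. The shift with age shows that the blot can detect broad changes, and similarity between genotypes makes biochemical sense. If the activating enzyme already has enough ubiquitin, extra molecules mostly wait in the free pool or are turned over.

We can conclude that the bulk conjugate profile changes with silique development, and that the extra ubiquitin supplied by these lines does not detectably alter it between days 1 and 8. This fits control by substrate availability, ligases and conjugate removal, with ubiquitin supply not limiting. It leaves open effects on individual proteins, particular chain linkages or small tissues such as the embryo.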